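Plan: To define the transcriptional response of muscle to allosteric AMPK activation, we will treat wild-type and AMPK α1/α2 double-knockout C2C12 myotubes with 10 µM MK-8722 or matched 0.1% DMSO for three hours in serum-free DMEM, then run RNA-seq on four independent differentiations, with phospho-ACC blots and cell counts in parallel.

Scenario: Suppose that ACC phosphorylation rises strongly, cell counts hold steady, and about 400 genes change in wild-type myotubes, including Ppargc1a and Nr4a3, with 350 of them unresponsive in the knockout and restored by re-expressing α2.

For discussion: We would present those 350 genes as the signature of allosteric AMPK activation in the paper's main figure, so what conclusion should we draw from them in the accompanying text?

The knockout and rescue make a strong case that these 350 genes need AMPK to respond. A drug effect that bypassed the kinase should persist in the knockout, and a clonal quirk should not be corrected by restoring α2. Serum withdrawal and DMSO are matched, while steady cell counts argue against substantial cell loss.

The word allosteric, however, claims that we know how the kinase was switched on. ACC phosphorylation rises when MK-8722 binds the pocket between the α and β subunits, but it also rises when ATP supply falters and AMP and ADP accumulate. If our treatment mildly impaired mitochondria, we would expect strong phospho-ACC and induction of Ppargc1a and Nr4a3. Much of that response would also disappear in the knockout and return with α2, because both routes use the same catalytic subunit. Cell counts cannot separate them, since myotubes can easily survive three hours of energy stress.

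Our dose makes this worth taking seriously. MK-8722 activates purified AMPK at nanomolar concentrations, and we are applying 10 µM with no serum protein to bind it. The other 50 genes could reflect some action outside AMPK, although they could also be threshold effects or incomplete rescue. Direct activation remains the likeliest explanation for most of the response, but that expectation comes from what the compound was designed to do, and our controls do not test it.

The most useful addition is to measure AMP, ADP and ATP in rapidly quenched wild-type myotubes under the same conditions, early and at three hours, with a mitochondrial inhibitor as a positive control. We need the ratios, because a barely visible fall in ATP can accompany a large rise in AMP. Unchanged ratios would make the allosteric reading reasonably secure, whereas raised ones would suggest a mixed response.

On the present data, we should write that these 350 genes form an AMPK-dependent response to MK-8722 in C2C12 myotubes, and that α2 is sufficient to restore it. We can state that confidently in the main figure, leaving allosteric out of the label until the nucleotide measurements support it.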